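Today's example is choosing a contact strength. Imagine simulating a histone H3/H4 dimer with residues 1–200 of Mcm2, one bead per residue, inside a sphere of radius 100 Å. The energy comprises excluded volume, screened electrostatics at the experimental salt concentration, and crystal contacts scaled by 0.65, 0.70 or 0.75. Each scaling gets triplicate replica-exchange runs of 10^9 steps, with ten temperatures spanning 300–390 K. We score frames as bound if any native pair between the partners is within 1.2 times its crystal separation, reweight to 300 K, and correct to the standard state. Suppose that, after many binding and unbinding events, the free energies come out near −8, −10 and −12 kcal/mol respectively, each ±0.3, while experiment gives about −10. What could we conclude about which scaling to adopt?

We first ask whether the simulations can tell the candidates apart. Neighbouring scalings differ by 2 kcal/mol, or roughly thirtyfold in dissociation constant, against a sampling uncertainty of 0.3. Stronger contacts give tighter binding, as they should, and the many binding and unbinding events across triplicate runs give us grounds to trust the populations.

We might wonder whether the somewhat arbitrary factor of 1.2 has chosen the winner for us. The free energy depends on the logarithm of the bound-to-unbound ratio, and RT is about 0.6 kcal/mol at 300 K. To move a result by 1 kcal/mol, halfway to its neighbour, a different cutoff would have to change that ratio about fivefold. Bound frames typically have many native contacts, so they remain bound under any reasonable threshold. Separated frames have their native pairs far outside it. Only frames in which the first contact is forming or the last is breaking change category, and a modest adjustment is very unlikely to reassign most of the unbound population. We would expect a shift of roughly a few tenths of a kcal/mol, in the same direction for all three scalings, which leaves the choice intact.

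The scaling of 0.65 therefore binds too weakly and 0.75 too tightly. We adopt 0.70, which reproduces the measured affinity for this model at this salt concentration.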